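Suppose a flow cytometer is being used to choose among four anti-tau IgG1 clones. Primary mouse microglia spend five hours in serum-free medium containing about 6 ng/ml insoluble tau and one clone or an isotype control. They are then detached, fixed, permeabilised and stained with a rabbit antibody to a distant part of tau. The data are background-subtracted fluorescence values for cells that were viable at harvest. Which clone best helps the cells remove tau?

Picking the highest fluorescence could select the poorest clearer. With entry rate u and degradation rate constant k, cellular tau follows dT/dt = u − kT and approaches u/k. Fcγ receptor engagement promotes degradation, so T can halve despite continued entry. Without engagement, complexes still enter but clear poorly, and T can double. Hence, rank by 1 − T(clone)/T(isotype), largest first, using fluorescence for T. Reduced entry also lowers T, and evidence across instruments is thin, so confirm that an effectorless variant or anti-CD16/CD32 restores the signal on your cytometer.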